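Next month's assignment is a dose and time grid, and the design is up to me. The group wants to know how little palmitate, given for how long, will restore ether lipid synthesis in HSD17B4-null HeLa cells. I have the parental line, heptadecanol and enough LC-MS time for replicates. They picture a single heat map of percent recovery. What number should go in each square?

I should make two maps, one for PE(O-39:7) and one for PC(O-37:4). Every value will be the marker divided by its own class's internal standard and by protein, less the equivalent value from vehicle cultures that never saw heptadecanol.

My reason is what 100 µM palmitate does over 24 hours of labeling. The null cells get back nearly all their labeled ether PE, but their labeled ether PC is no different. Parental cells show a large PC decrease and a slight PE decrease. A PC map would make that square look like an unsuccessful treatment that also blocks the normal pathway, and a merged map would muddy both effects.

Percent recovery needs care too, because a sinking parental PC value can pass for improvement. I'll show each treated null sample against null cells without palmitate and against parental cells with and without it.

The pattern isn't established at my other doses and times, so both markers get measured throughout. Wherever PE recovers by itself, I'll mark the square as rescued for ether PE.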